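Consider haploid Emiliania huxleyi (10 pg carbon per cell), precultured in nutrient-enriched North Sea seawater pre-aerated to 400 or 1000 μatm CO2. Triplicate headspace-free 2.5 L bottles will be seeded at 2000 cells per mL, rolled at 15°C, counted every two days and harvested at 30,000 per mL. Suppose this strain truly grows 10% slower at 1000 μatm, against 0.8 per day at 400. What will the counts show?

With sealed bottles, the main question is whether the cells use enough carbon to erase the treatment. Growing from 2000 to 30,000 cells per mL at 10 pg each fixes 0.28 mg of carbon per litre, or about 23 µmol. That is only about 1% of the roughly 2100–2250 µmol per litre available, and haploid E. huxleyi does not calcify, so there is no additional loss to coccoliths.

CO2 falls proportionally more than total carbon, reaching roughly 350 and 850 µatm by harvest, with pH rising about 0.05 units. Most of that drift comes on the last day, and the treatments stay more than twofold apart. Erasing the contrast would take several times more biomass. Nitrogen and phosphorus demand, roughly 3.5 and 0.2 µmol per litre, is also small for enriched seawater.

The counts should therefore show the true difference, with exponential growth at about 0.80 per day at 400 µatm and 0.72 at 1000 µatm. On day two, expect about 9900 versus 8400 cells per mL. The cultures will reach 30,000 at about 3.4 and 3.8 days, so the high-CO2 bottles lag by roughly nine hours. If you wait for the day-four count, expect about 49,000 versus 36,000, still with less than 2% of the carbon consumed. To harvest near your target, add a count on day three, when they should be at about 22,000 and 17,000.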